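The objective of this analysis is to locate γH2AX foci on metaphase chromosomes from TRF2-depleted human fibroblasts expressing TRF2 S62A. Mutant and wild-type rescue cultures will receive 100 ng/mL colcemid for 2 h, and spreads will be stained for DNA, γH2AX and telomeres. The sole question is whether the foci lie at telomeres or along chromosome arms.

The 2 h spreads will be analysed as they stand. Such spreads mislead when Ser62 foci are read as interphase damage, because these mutants protect interphase telomeres in depleted fibroblasts while allowing early metaphase foci. Our endpoint is position, which can be read without knowing when a focus formed, so interphase scoring is unnecessary.

Each focus will be classed as telomeric if it coincides with a telomere signal, or as an arm focus if it lies elsewhere on the chromosome. We will report both counts per spread for mutant and wild-type rescue.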